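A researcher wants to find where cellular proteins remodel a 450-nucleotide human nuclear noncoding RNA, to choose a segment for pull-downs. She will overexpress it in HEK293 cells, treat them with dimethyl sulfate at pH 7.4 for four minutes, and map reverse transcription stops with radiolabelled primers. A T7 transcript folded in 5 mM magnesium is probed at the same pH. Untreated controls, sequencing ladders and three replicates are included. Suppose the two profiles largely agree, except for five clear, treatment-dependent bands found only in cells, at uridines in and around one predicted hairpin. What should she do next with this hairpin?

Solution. The tempting reading is that a protein opens this hairpin in cells, making it the natural bait. That requires the bands to report a change in structure, so the first step is to ask what else could produce them.

Spontaneous polymerase pauses, cleavage and modifications that block reverse transcription by themselves would all appear in the untreated lanes, so treatment dependence excludes them. Misassignment is also unlikely, given the ladders and replicates, provided the usual one-nucleotide offset was applied. Overexpression could leave much of the RNA without its partners, but that would tend to hide differences rather than create five clear ones.

The identity of the bases is harder to dismiss. Dimethyl sulfate stops mainly report adenine N1 and cytosine N3. Uridine N3 must lose its proton to react, and very little does at pH 7.4. An opened hairpin should therefore expose its adenines and cytosines, yet only uridines changed. A protein might create an unusually reactive pocket, but five would be surprising. The two samples also differ in more than protein, because only the cellular RNA has met modifying enzymes. Pseudouridine reads as uridine in a ladder and normally lets reverse transcriptase pass, but it has an additional ring NH and different methylation chemistry. It could plausibly give treatment-dependent stops that an unmodified T7 transcript cannot, though findings on this vary between laboratories. It is also common in nuclear noncoding RNAs.

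She should therefore test the hairpin for modification before choosing it as bait. She should extract RNA from the same cells, remove the protein, refold it and repeat the probing beside the T7 transcript, mapping pseudouridine on an aliquot by CMC treatment, alkaline reversal and extension with her existing primers. Bands that persist without protein and coincide with CMC stops would indicate modification and give no evidence of remodelling. Bands that vanish would restore the case for a pull-down. Modification is the likelier explanation, although its identity is unproven until that gel is run.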